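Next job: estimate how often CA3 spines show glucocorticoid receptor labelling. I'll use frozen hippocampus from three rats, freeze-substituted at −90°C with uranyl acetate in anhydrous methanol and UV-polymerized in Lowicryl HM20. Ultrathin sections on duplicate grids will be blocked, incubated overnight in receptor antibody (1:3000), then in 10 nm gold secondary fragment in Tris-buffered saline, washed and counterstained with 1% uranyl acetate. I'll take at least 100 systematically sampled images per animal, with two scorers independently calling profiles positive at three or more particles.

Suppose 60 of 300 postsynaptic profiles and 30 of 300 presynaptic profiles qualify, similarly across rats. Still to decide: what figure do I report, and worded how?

I'll follow the receptor from tissue to count. Freezing holds it in place, and cold substitution and HM20 embedding limit extraction and preserve epitopes comparatively well. Some antigenicity will be lost, but I see no reason for substantial movement of receptor into or out of spines.

Sectioning leaves much more behind. A section roughly 70 nm thick takes only part of a spine head several hundred nanometres across, and antibody reaches mainly the epitopes at the resin surface. The three-particle rule then discards weakly labelled profiles. These losses could be large if I wanted the proportion of whole spines containing receptor. My aim is the frequency of labelling, though, so the count works provided I keep profiles as the unit and state the threshold.

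Could gold turn up where it doesn't belong? The antibodies put a particle roughly 20 nm from its epitope, which could misassign some at the synaptic cleft but is small beside a whole profile. Random background would need to average about 1.5 particles per profile to make 20% reach three. For a profile of roughly 0.1 μm², that is 15 particles per μm², which would be conspicuous and is unlikely with blocking and dilute antibody. The threshold doesn't exclude clumped gold or cross-reactivity, so I'd rely on the usual primary-omission grid and a validated antibody for those.

I'd report 20%, worded like this: “In single ultrathin sections of CA3 from three rats, 20% of postsynaptic profiles (60 of 300) showed glucocorticoid receptor immunogold labelling, defined as three or more particles, as did 10% of presynaptic profiles (30 of 300), with similar proportions across animals.” I'd keep the two compartments separate and add that these are frequencies of detected labelling, which probably understate how many whole spines contain the receptor.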